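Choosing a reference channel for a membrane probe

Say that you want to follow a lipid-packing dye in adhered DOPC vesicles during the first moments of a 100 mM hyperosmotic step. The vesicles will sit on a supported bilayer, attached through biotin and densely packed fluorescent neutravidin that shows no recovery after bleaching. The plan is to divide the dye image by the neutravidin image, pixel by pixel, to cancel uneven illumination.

1. Correct illumination with an image of a uniform fluorescent sample instead. Even apparently immobile neutravidin is swept aside when the shock opens blisters. Dividing by the resulting dark holes would create false hot spots in your packing map.

2. Record both channels through the step, adding a separate lipid marker if the probe does not outline the membrane clearly. You need to match each hole to a blister.

3. Image an unshocked sample identically, to find what fraction of neutravidin signal survives bleaching at each frame.

4. Add up background-subtracted neutravidin intensity across the adhered area and divide by that fraction. Darkness alone cannot tell you where the protein went.

5. Set aside contacts whose total drops or whose blisters stay bright in neutravidin, and examine them for broken bonds or extracted anchors. Empty blisters with an unchanged total mean that the linkers were displaced.

6. Report the illumination-corrected probe signal separately for blisters and remaining contact, since one is now free of linkers and the other is enriched in them.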